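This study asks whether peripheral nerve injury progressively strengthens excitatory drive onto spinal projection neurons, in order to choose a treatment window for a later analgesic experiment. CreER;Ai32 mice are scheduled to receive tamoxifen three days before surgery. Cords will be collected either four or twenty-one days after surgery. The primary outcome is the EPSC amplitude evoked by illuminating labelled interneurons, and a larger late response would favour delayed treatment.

We will first reschedule induction so that every animal, including shams, is recorded 28 days after tamoxifen. Otherwise, the early group would have one week of expression, probably too little for spiking, and rising photocurrent could masquerade as synaptic strengthening.

Because the usual three-week minimum derives from one line, each group will have peak photocurrent measured (−70 mV, 500 ms light) and presynaptic spike probability checked from rest using 5 ms pulses at 0.1 Hz. EPSC differences at that rate will inform treatment timing only if interneurons fire reliably and comparably across groups.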